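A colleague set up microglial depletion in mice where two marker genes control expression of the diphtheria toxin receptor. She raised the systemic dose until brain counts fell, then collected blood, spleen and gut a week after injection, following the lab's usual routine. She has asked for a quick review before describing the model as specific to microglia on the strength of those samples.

Her organs were chosen by habit, without asking where else both genes are active. With Tmem119 and Cx3cr1, for instance, adult lung interstitial macrophages express both, vanish at around a tenth of the dose that reduces microglia, and can return within a week. Her design would miss that entirely.

She should select tissues from body-wide expression data, then test 0, 50, 150 and 500 ng per mouse alongside toxin-treated receptor-negative littermates. Counting each candidate population and microglia on days 1, 3 and 7 will show which responds first in her own line.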